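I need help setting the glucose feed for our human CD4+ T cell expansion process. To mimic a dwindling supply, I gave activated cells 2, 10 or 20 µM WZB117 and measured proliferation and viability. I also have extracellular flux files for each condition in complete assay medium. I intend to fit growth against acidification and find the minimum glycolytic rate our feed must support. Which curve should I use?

Before fitting anything, establish whether those doses really mimic glucose shortage. WZB117 can cut respiration in these cells from 1 µM, although shutting down glycolysis takes nearly 100 µM. Your curve could therefore attribute lost growth to glucose and inflate the feed requirement. Other groups' experience varies, so verify this with your donors.

Inspect your existing oxygen traces, then run a plate without glucose but with glutamine. After baseline readings, apply vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 25 minutes. Follow with glucose at 1 g/L and 2-deoxyglucose at 4.5 g/L.

Retained respiration is oxygen consumption immediately before glucose divided by baseline, relative to the same vehicle ratio. Glycolytic inhibition is one minus the drug-to-vehicle ratio of the acidification rise. You need strong inhibition with normal respiration and viability, including under your expansion conditions, where prolonged exposure may be toxic.

Most likely no dose will qualify. In that case, grow cells without drug at several maintained glucose concentrations, and set the feed to keep glucose where growth plateaus.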